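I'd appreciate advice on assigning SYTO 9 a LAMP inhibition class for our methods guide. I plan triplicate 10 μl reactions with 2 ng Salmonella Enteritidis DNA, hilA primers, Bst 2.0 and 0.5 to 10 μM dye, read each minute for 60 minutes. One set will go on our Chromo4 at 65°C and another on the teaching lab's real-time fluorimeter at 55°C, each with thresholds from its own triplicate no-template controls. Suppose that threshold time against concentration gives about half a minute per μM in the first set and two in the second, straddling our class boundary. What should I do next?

Rerun the teaching lab set at 65°C before assigning a class. Your two sets differ in temperature as well as instrument, so the slopes don't show that the class depends on the machine, and they shouldn't be averaged.

Could optics or heating alone explain the gap? Differences in gain and background are largely absorbed by setting thresholds from each machine's own controls. LAMP curves also rise steeply, so a somewhat different threshold usually moves the crossing by only a minute or two, often similarly across concentrations. Your slopes imply delays of about 5 and 19 minutes over the dye range, which is far more than I would expect from optics or a calibration error of a fraction of a degree.

Ten degrees is a much better candidate. At 55°C, Bst 2.0 is below its optimum and the duplex opens less readily for priming and strand displacement. Dye that stabilises the duplex is likely to add to that difficulty. In a slower reaction, even the same proportional inhibition costs more minutes per μM.

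Split one master mix between the instruments, run both at 65°C and include the same dilution series and controls. I expect the slopes to come much closer together. If they do, assign the class from the roughly 0.5 minute per μM result and state that it applies at 65°C. If a large gap remains, check the actual well temperatures and then the threshold settings.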